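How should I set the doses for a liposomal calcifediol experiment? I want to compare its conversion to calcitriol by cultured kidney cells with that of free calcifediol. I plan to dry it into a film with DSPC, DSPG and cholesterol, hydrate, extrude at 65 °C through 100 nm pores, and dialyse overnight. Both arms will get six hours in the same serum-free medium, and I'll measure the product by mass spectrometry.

Best answer: Binding by serum proteins is the familiar concern with vitamin D metabolites, but your medium has no serum. The harder problem is that one arm passes through a cleanup before it meets the cells, while the other goes straight in.

Whenever a compound has to ride on particles through a separation, only the share that is firmly aboard arrives. That share can be small even for a very hydrophobic compound. If your vesicles shed calcifediol during extrusion or dialysis, doses based on the weighed amount will be too high on paper. The cells will make less product, and you will blame encapsulation for keeping substrate from the enzyme.

There is a specific reason to suspect this. Cholesterol-containing DSPC liposomes of either charge keep only about 2% of film-loaded calcitriol, whereas those made with unsaturated DOPC keep about 60%. Tight packing of the saturated chains is probably responsible. Calcifediol is a close relative, but those percentages may not carry over, so you need a pilot.

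Make one small batch with DSPC and one with DOPC, keeping everything else equal. Save aliquots before extrusion and after dialysis, measure both drug and lipid by reversed-phase chromatography, and correct for volume changes. Poor loading should show as drug recovery far below lipid recovery, while lost vesicles should lower both together. Size and zeta potential won't settle it. Take the formulation that retains more, and match the free arm to its measured calcifediol content.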